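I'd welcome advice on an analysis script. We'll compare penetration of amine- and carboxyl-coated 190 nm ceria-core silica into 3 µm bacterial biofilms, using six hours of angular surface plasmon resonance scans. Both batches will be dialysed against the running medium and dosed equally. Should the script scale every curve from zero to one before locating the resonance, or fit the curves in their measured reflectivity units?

A refractive index jump on injection would be the usual concern, but dialysis has matched your liquids. What matters more is that scaling leaves you dependent on a single measure, the dip's position. Whenever competing processes offset each other in one measure, you need a second to tell what happened.

In your films, particles reaching the base favour a higher angle, and loosening probably favours a lower one. For roughly eight hours the angle can go down for penetrating and non-penetrating batches alike. You could report that coating makes no difference, having erased the difference by setting every minimum to zero.

Keep the measured units. Early penetration shows better in the reflectivity at the plasmon minimum, which climbs as particles scatter light near the gold. Have the script fit each dip locally, return both depth and angle, and subtract the injection values and a particle-free control. Skip waveguide tracking, since that faint feature can disappear during exposure. Compare the coatings by how quickly and how far minimum reflectivity rises, and verify particle depth by confocal microscopy.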